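A two-hybrid test is meant to tell you whether two proteins bind, by switching on a reporter in colonies that make both. Sometimes, for unknown reasons, only a small minority respond to a real interaction. Pool the colonies and it looks marginal. Score them singly and the responders stand out.

Likewise, genomicists ask whether variants that open or close chromatin tend to disrupt a regulator's binding sites. If that regulator works in one cell type, irrelevant variants from the rest of the tissue swamp it. In both cases, lumping unlike things together drags a real effect toward zero.

Now consider a proposal.

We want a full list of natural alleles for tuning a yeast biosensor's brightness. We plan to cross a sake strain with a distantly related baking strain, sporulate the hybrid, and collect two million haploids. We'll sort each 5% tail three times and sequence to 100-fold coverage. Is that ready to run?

Where is the lumping? It's on the chromosome. After one meiosis, neighbouring alleles are judged together, like the pooled colonies or variants. Worse, a raising allele and a lowering one can cancel, and both drop off your list. And you can't simply rescore them separately, because few cells carry one without the other.

So I would revise the plan. Opposing neighbours probably conceal much of such a trait, which means that recombination can add loci as well as sharpen them. Before any selection, put large populations through two more rounds of random mating and sporulation. If time is short, sacrifice the repeat sorts, which mainly amplify signals already uncovered. Not every lab sees a gain, so map a one-meiosis pool alongside and check whether the intercross yields more reproducible peaks.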